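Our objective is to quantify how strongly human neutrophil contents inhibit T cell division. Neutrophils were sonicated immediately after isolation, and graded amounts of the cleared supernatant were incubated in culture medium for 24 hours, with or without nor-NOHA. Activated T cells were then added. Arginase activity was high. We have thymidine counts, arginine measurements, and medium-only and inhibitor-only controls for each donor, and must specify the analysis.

Analyze these data as an ordinary inhibition dose response. A 24-hour preparation would call for a different expectation if intact neutrophils had conditioned it. Such cells release a small stimulant within minutes, and their medium can enhance proliferation until arginase takes over at about 48 to 72 hours. Here the cells were sonicated at the outset, and sonicates are not known to produce that enhancement. A search for a crossover time is therefore unnecessary.

For each donor and dose, average the replicate wells and calculate percent inhibition as 100 × (1 − treated counts / activated medium control counts). Use the inhibitor-only control as the denominator for wells containing nor-NOHA. Plot inhibition against sonicate dose, treating donors as the independent replicates, and estimate the half-maximal dose if the data span it.

Compare the arms within each donor. Attribute inhibition to arginase where arginine has fallen and nor-NOHA returns proliferation toward control. Report any inhibition that persists with nor-NOHA as unexplained, and limit the conclusions to material from disrupted neutrophils.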